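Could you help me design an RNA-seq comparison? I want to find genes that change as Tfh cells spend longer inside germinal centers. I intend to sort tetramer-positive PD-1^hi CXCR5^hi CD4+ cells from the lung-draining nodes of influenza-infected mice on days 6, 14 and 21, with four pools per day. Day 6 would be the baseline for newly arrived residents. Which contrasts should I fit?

Settle your baseline first. That gate holds Bcl6-intermediate cells before germinal centers exist, so your contrast would mistake earlier differentiation for time in residence. This varies between labs, so fix an aliquot of each pool and compare Bcl6 intensity across days, against naive and CXCR5-intermediate cells. Also count germinal center B cells and image companion nodes.

If day 6 shows both germinal centers and near-peak Bcl6, keep it as baseline. Otherwise, analyze it as an earlier stage, and fit your contrasts from the first harvest that shows both.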